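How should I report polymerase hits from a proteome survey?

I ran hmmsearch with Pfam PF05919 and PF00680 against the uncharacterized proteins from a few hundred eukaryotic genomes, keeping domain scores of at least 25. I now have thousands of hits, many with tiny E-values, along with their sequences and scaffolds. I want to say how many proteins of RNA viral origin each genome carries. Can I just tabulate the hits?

Not yet. The alignments behind both profiles have included reverse transcriptase (RT) relatives, such as maturases and group II intron proteins. The profiles therefore recognize RTs as well as viral RNA-dependent RNA polymerases (RdRps), and even a tiny E-value cannot tell you which you have. A permissive search can overcount about tenfold. The RT share among very strong hits is uncertain, so measure yours.

Build a tree from each source alignment and identify the RdRp and RT groups from members of known function. If both occur, make a profile from each. For every hit, calculate the RdRp bit score minus the RT bit score, and keep positive differences. Leave near ties unresolved, setting that margin with known RTs and RdRps withheld from profile building.

Then drop anything with a strong BLAST match to RT or an RT-like PalmScan core. Require two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp. Tabulate the survivors at each step, and check host flanking DNA before calling any endogenous.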